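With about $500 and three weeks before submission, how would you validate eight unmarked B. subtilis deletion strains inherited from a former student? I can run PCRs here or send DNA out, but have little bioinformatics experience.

I'd PCR across and within every deletion and Sanger sequence the junctions. Assuming one deletion per strain, that should cost roughly $250 to $350, take about a week and need no real bioinformatics. Sequencing all eight genomes plus the parent, at around $70 to $120 each, would probably exceed your budget.

Today, streak the stocks used for your manuscript to single colonies and order two primer pairs per gene, using Primer-BLAST. One pair should flank the deletion, ideally outside the original homology arms, and the other should amplify 200 to 400 bp wholly within the deleted region, avoiding sequence shared with paralogs. Prepare DNA from two colonies per strain and the parent, since Bacillus colony PCR can be unreliable, and freeze those same cultures.

Run both pairs with parent and water controls. A correct strain gives the shortened flanking product and no internal product from the same DNA. The internal test matters because short products amplify preferentially and can hide a surviving wild-type copy. Strains made by plasmid integration and excision, as with pMAD, can also carry a copy at another locus despite a perfect junction. Also patch onto the antibiotics used in construction and PCR for the vector backbone to catch leftover cassettes or plasmids.

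Send one flanking product per strain for sequencing, with a primer about 150 to 300 bp from the junction. For long products, nanopore amplicon sequencing at about $15 to $30 is easier and needs no primer. Align the results to the expected sequence in Benchling, checking the endpoints, reading frame and neighbouring genes.

This won't reveal unrelated mutations elsewhere, so spend what remains on genomes for the parent and the strain carrying your main claim, especially if it hasn't been complemented. Send those in week one to a provider that includes variant calling, and focus on differences between the two.

If a strain looks wild type, try the other seven primer sets first, because swapped labels are easy to fix. If it gives an internal product despite a correct junction, restreak and retest with fresh DNA, and reject it if it stays positive. For any strain that still fails, go back to the earliest stock. Rebuilding and retesting would be tight in three weeks, so be ready to drop that strain's data or delay.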